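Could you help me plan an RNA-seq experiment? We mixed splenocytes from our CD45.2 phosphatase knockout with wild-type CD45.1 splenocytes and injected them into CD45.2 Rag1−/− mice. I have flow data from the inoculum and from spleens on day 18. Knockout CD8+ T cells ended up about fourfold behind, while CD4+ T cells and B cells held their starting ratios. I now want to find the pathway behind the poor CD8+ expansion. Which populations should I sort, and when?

Ratios like yours arise from every difference between the donors, including their congenic backgrounds. In these hosts, wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead of wild-type CD45.2 cells while CD4+ and B cells stay even. Your skew is therefore confounded, and sequencing could chase a strain difference.

1. Repeat the transfer, adding a group that receives wild-type CD45.2 littermate cells with the same competitors. Match hosts, sex, dose and harvest day.
2. For each recipient and lineage, calculate L = log2(harvest ratio/input ratio), with both ratios expressed as CD45.2/CD45.1.
3. Subtract the control mean from the knockout mean, assuming the two effects multiply. Obtain a confidence interval with experiment as a block. The bias varies and the evidence comes from one laboratory, so use your own baseline.
4. If a deficit remains, check that it follows genotype when markers are swapped. Measure absolute numbers, division and death before calling it poor expansion.

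Then sort knockout and littermate CD45.2 CD8+ cells from the matched groups, around the time their behavior begins to diverge.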